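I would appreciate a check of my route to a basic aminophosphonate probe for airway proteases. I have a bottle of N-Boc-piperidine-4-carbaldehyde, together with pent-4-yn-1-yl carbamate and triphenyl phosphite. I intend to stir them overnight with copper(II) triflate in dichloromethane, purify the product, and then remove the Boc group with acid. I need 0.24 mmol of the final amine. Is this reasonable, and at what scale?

Your nitrogen sits in a piperidine ring, so with Boc attached it has no NH and cannot readily fold onto the aldehyde. Trouble arises with open-chain lysine and ornithine precursors, which cyclise when singly protected and condense poorly even when doubly protected. That is the reason for making lysine analogues from an azido aldehyde. Your substrate does not share the problem, so use the bottle you have.

Run the three components with catalytic copper triflate for 16 hours at room temperature, as you propose, and purify by chromatography. A yield of roughly 30–50% is normal for this kind of diphenyl ester. Remove Boc with trifluoroacetic acid in dichloromethane and isolate the salt.

To set the scale, divide your target by the product of the fractional yields. Taking 0.30 for the condensation and a placeholder of 0.80 for deprotection gives 0.24/(0.30 × 0.80) = 1.0 mmol of aldehyde. Neither figure is firm, so take a small portion through both steps first. Verify by NMR and mass spectrometry that the alkyne and both phenyl esters remain.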